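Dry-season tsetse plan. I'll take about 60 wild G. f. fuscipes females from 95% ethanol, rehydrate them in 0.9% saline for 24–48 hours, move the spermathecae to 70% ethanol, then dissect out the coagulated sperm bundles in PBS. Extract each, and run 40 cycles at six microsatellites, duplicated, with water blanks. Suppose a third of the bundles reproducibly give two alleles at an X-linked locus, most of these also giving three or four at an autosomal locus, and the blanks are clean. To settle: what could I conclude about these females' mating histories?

Let's follow a sperm cell. It sits among thousands of others inside a cuticle-lined capsule, with the female's own cells on the outside. In 95% ethanol it dies and dehydrates, so the mixture of donors is fixed at capture. It then spends a day or two in saline, where surviving nucleases or bacteria could attack its DNA. However, its chromatin is tightly packed and our targets are short. Damage would mainly lose alleles, hiding a mate, and would hardly create the same extra alleles in both PCRs. Back in 70% ethanol, the sperm clump into a mass that we can lift out.

Could the female's DNA come along? Her tissue softens during the soak, we tear through it at dissection, and 40 cycles are sensitive. Water blanks would miss this, and she could supply extra alleles at both kinds of locus. To give convincing peaks, though, she would need to contribute roughly several percent of the template, meaning tens to hundreds of cells' worth carried with a bundle freed from its wall. At a variable locus, her two X alleles plus one male's would also often make three, whereas we see two. General leakage during soaking should affect most bundles as well. Occasional carryover is possible, but it is an unlikely explanation for the whole pattern.

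Now we count. A normal male supplies one X allele and at most two alleles per autosomal locus. Two X alleles therefore point to two males, and three or four autosomal alleles support that independently.

We can conclude that roughly a third of these females, about 20, carried sperm from at least two males, with the X-only cases less secure. Typing a leg from each positive female would settle any individual doubt about carryover. This is a minimum, because shared alleles, minor contributions and matings without sperm storage go unseen. It does not tell us mating order, timing or who fathered the offspring.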